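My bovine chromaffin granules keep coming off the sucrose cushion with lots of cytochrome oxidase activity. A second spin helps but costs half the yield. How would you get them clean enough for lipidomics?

I'd replace the two cushion spins with one step gradient and remove more mitochondria before loading. Granules are much denser, so heavy contamination usually means mitochondria are being dragged through by clumping or overloading.

1. Dissect away all the cortex, which is rich in mitochondria. Homogenise gently in cold 0.3 M sucrose, 10 mM HEPES and 1 mM EDTA at pH 7.2.
2. Clear at 800 g for 10 minutes, then pellet at about 20,000 g for 20 minutes.
3. Swirl the loose tan mitochondrial layer off the pink granules with a little buffer. Resuspend gently, pellet and repeat. This is your cheapest gain in purity.
4. Disperse completely with a loose pestle and load a thin layer over 1.4 and 1.8 M sucrose steps, using twice your usual number of tubes. Spin at 100,000 g for 90 minutes. If too many granules stay above the bottom step, lower it to 1.7 M.
5. Aspirate from the top and wipe the walls before touching the pellet, so that interface material can't drain onto it.
6. For membrane lipids, lyse in 5 mM HEPES, pellet at 100,000 g for 30 minutes and wash once. Freeze under argon at −80 °C, then extract in glass with 0.01% BHT alongside a buffer blank.

If cytochrome oxidase persists, spin the lysed membranes over 1.0 M sucrose at 100,000 g for an hour. Granule membranes stay at the interface while most mitochondrial material pellets. Isotonic Percoll is better if you need intact, osmotically stable granules, though it takes extra washing.

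On the first run, follow cytochrome oxidase and catecholamines across all fractions to see where the yield goes, and check monoamine oxidase and a lysosomal marker in the final material. Send some mitochondrial fraction for lipidomics too, and use cardiolipin to estimate carryover. Expect plenty of lysophosphatidylcholine, which is characteristic of these granules.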